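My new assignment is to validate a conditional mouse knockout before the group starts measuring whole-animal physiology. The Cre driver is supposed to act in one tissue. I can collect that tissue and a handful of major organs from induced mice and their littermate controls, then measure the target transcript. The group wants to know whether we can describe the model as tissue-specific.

Ordinarily I'd run the organ qPCR and stop, but that says nothing about tissues I never collect. Ucp1-CreERT2, meant for brown fat, can show Ai9 reporter recombination in a few choroid plexus cells, although target deletion there remains unproven. Our driver might have its own overlooked site.

A reporter cross is a reasonable way to look. I'll match our induction conditions, include Cre-negative and uninduced controls, survey widely and name every extra site. Before we assign a whole-animal effect to one tissue, I'll test those sites for our recombined allele by genomic PCR.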